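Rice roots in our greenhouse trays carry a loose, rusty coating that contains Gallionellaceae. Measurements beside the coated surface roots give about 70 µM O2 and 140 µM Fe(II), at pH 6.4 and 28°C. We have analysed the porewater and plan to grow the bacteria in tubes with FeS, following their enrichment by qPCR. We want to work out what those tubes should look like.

A qPCR ratio reflects which organisms multiplied, and that depends on the chemistry where they sat. In semisolid medium they form a band with a few tens of micromolar oxygen at most and even less Fe(II), well below the root values. This argues for liquid.

In liquid, however, cells sink with the oxides they produce. If FeS covers the floor, they arrive where oxygen is almost absent. Part of the floor must therefore be free of FeS, yet near enough to receive dissolved iron.

The construction follows from this. Cast a plain 0.5% agarose base, set an FeS plug against one side at about 45°, and leave the remaining base exposed as a shelf. Cover it with liquid matching the porewater's Na, K, Mg, Ca, pH and alkalinity, plus nutrients. Because oxygen declines downward, begin with air overhead.

Measure both solutes at the shelf in uninoculated tubes, tune plug size or liquid depth toward the root values, and harvest cultures there. Root coatings are an extrapolation from mats, so run flat-plug tubes alongside to check the benefit.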